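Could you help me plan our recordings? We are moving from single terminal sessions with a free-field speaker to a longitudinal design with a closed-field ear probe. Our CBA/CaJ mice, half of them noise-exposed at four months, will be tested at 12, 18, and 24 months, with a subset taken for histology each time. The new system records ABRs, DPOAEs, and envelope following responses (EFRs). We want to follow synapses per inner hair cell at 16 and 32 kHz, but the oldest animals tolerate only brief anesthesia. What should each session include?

When synapse loss is spread along the mouse cochlea, wave 1 evoked at a moderate level predicts counts better than wave 1 evoked at a high level, even among ears with differing outer hair cell function. The reason is unsettled, although loud tones do recruit regions far from the place you count.

First, calibrate the probe and record ABRs at 60 dB SPL at both frequencies. This is the choice that matters most. Expect errors near two synapses per inner hair cell, and about half a synapse more if you use the conventional 80 dB. Try your most impaired mice early, and increase averaging before you consider a louder tone.

Second, add DPOAEs and the 70 and 80 dB ABRs as anesthesia permits. Treat each level as a separate predictor, since collapsing them into a slope will not help.

Third, use the histology subsets to fit synapses = b0 + b1 × amplitude + b2 × DPOAE, matching frequencies. For DPOAE, enter either threshold or emission level at L2 = 40 dB SPL. You may drop that term for wave 1, but retain it for an EFR.

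Fourth, cut the EFR if time is short. The best version roughly ties the 60 dB ABR, and combining them gains little. If you record it, use a 70 dB SPL carrier with 1000 Hz rectangular modulation, full depth, and a 25% duty cycle. Add the amplitudes at 1, 2, 3, 4, and 5 kHz and take 20 log10 of the sum, without normalizing to the noise floor.

Finally, validate on your own equipment, because this advice rests on one strain and two frequencies. Compute root-mean-square error by repeated ten-fold cross-validation grouped by mouse, picking the level within training folds. The model must beat both intercept-only and DPOAE-only versions. Plot residuals against threshold, frequency, and exposure history.

Do not extend the equation to sessions soon after exposure, when it would overestimate counts inside focal lesions. Accurate prediction also does not establish specificity, as hair cells and synapses decline together.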